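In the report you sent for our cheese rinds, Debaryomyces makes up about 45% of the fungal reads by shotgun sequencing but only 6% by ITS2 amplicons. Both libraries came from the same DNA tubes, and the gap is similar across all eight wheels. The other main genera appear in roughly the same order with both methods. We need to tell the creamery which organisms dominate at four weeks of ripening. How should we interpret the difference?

My best bet is that ITS2 is undercounting Debaryomyces, but check before quoting either percentage. Shared DNA rules out extraction, and the consistent gap points to a systematic bias. I would consider these causes, in order:

1. Its amplicons are lost in PCR or processing. Debaryomyces has a longer ITS2 than Geotrichum or Yarrowia, so it can amplify less efficiently or fail to merge after truncation. Primer mismatches would add to this. Read quality can also collapse partway through in particular genera, so their reads fail filtering or merging. Reprocessing fixes these losses, while PCR bias needs different primers or fewer cycles.

2. The shotgun analysis inflates its share. If other rind fungi are poorly represented in the database, their reads go unclassified. Mapping to genomes of all the main genera, excluding mitochondria and rDNA, addresses this.

3. The methods count different things. ITS2 reflects rDNA copy number, while shotgun reads reflect genome size. Both vary among fungi, so compare coverage of single-copy genes instead.

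The quickest test is to classify the primer-trimmed forward ITS2 reads without merging or any quality or length filtering. If Debaryomyces jumps, processing is responsible. In that case, check its reads for a sudden quality drop. If there is one, rerun with sliding-window trimming before filtering (Trimmomatic, SLIDINGWINDOW:5:20) to remove the bad tails, using forward reads alone if the pairs no longer overlap. If it doesn't jump, check the primers against its reference sequence and do the shotgun mapping. Deep, even coverage relative to the other fungi would support dominance.

If that leaves it unresolved, run qPCR on single-copy genes for the top three genera using the existing DNA. Dilution plating of fresh four-week rind would also show whether the yeasts are alive, although sporulating moulds will be overcounted.

For now, I would tell the creamery: "Debaryomyces is present on all eight wheels at four weeks and is probably one of the dominant fungi, although its exact share is still being checked." List the other genera in their agreed order. Abundant Debaryomyces is normal on salted rinds and usually welcome, as it helps deacidify the surface. These figures cover only fungi, so check the bacterial share of the shotgun reads before naming the dominant organisms overall.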